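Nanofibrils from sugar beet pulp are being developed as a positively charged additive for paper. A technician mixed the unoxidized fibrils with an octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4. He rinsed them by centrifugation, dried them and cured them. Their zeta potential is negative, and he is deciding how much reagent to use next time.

**1. The usual response is to keep pH 4 and add more silane, so why does that fall short?**

Acid keeps silanols stable so that the oven can fix them later. Here rinsing comes first and probably carries off the uncondensed silane. Even a large excess can leave only traces.

**2. What should he change?**

He should raise the pH to 8. For each dry gram, he stirs 33 g of 3 wt% fibril suspension with 133 mL methanol for 30 minutes. Separately, he stirs 83 mL of 42 wt% methanolic silane in 333 mL water at pH 8 for two hours. He combines them, rechecks the pH and allows 24 hours of stirring at room temperature. Water washing, freeze-drying and one to three hours at 110–150 °C follow.

**3. How will he recognize a usable additive?**

Its zeta potential should remain positive after an ethanol wash, while untreated fibrils read negative. This check matters because the evidence covers only one fibril type and one silane. He should also look for aggregates by electron microscopy, since particles around 10 µm can form.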